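A parasitologist would naturally assume that two probes, each passing its controls, will fairly count two malaria species in tissue. Yet they can miss parasites, possibly because folding hides their RNA targets. The two shares still total 100%, and the gap shows only against a probe for the whole genus.

A genome analyst may likewise assume that a duplication without supporting short reads has no distinctive junction. Usually it has one, but few accurate reads cross it, probably because the region sequences badly. In each field, selective recovery is invisible from inside the recovered data.

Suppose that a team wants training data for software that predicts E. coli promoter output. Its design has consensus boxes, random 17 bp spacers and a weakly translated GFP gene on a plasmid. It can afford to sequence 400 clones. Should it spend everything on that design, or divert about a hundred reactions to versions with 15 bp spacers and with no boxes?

The software will see only sequences that let a cell become a colony. Those colonies correspond to the stained parasites and readable junctions, and give no account of what is missing. Trained on them, a model could underestimate attainable output and treat marks of survival as rules of good design.

The second option is better. Near-optimal promoter libraries can lose most variants during cloning, despite weak translation, so that the remainder show a false upper limit and favour motifs that damp transcription. Unlike a genus probe, the extra libraries cannot display the missing members, but they can reveal a shortfall. Assemble all three in replicate with matched DNA and cells. Divide the main library's colony yield by that of the less active 15 bp library to estimate survival, and compare its motif frequencies with those of about fifty promoterless clones before training anything.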